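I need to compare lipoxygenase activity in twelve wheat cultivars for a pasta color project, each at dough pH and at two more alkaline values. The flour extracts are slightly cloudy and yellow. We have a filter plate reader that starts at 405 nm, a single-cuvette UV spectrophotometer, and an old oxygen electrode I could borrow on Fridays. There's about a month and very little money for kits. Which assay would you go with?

I'd use the UV spectrophotometer and follow diene formation at 234 nm. It's cheap, gives true initial rates and compares well across pH. Twelve cultivars at three pH values in triplicate is 108 runs, or about a week with controls.

- Extract 1 g flour in 10 mL cold 50 mM phosphate, pH 7, for 30 to 60 minutes. Spin at 12,000 g for 15 minutes and assay that day, using three independent extracts per cultivar.
- Prepare 10 mM linoleic acid with an equal weight of Tween 20, clear it with a little NaOH, and freeze single-use aliquots.
- Use phosphate at dough pH (about 6) and 7.5, and borate at 9.
- In quartz, add 10 to 50 µL extract to 1 mL of 0.2 mM substrate in buffer at 25 °C. Record for three minutes and take the linear slope after any lag, using 25,000 per molar per cm.

That dilution usually makes the haze and color manageable. Check that starting absorbance is below about 1 and doubling the extract doubles the rate. Include boiled-extract blanks at each pH and a daily reference flour.

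If haze still interferes, use the oxygen electrode, which ignores it. Homemade ferrous xylenol orange reagent, read at 560 to 595 nm, is better for hundreds of samples. If you use it, replace the phosphate, which binds iron, and run standards in each buffer at each pH, since both can change the color yield and create a false pH optimum.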